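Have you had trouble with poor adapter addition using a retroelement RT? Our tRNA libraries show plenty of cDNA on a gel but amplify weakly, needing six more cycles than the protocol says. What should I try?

Poor adapter addition is a known weak point with these enzymes, and it's my best bet here. Six cycles suggests up to 64-fold less amplifiable material, so check whether your cDNA is long enough to include both adapters.

- If it's one adapter short, use fresh adapter and enzyme. For template switching, try two to four times more adapter and check the nucleotide mix. For ligation, clean up first and replace the preadenylated adapter.
- If it's much shorter, the RT is probably stopping at modifications. Incubate longer or try AlkB pretreatment.
- If it's the right size, suspect cleanup losses or PCR inhibition. Check recovery, primer compatibility and qPCR on a tenfold dilution.

Run an unmodified synthetic RNA alongside. If that also fails, blame the reagents or workflow rather than your tRNA.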